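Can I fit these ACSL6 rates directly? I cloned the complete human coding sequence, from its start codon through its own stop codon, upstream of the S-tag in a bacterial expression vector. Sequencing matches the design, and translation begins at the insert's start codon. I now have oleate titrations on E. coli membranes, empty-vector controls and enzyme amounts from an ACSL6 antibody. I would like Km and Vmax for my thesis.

Yes, you can. The thing to look for with that vector is whether the S-tag gets translated. When a short tag is fused to its C-terminus, ACSL6 can run at around a tenth of the rate of N-terminally tagged enzyme and still produce convincing curves. The remedy then is to move the tag to the N-terminus and remeasure. You kept the stop codon, however, so translation ends before the tag and your protein has its natural ending. There is nothing to reclone or correct.

Take initial rates from reactions that used under 20% of the oleate. Subtract the empty-vector rate at each concentration, then divide by the amount of ACSL6, counting both monomer and dimer bands. Fit the Michaelis–Menten equation by nonlinear regression, and state your detergent and ATP concentrations, since both affect activity.

If your Vmax exceeds a literature value, see whether those authors used a C-terminal fusion before doubting your own work. Experience with these tags is mixed, though, so assay both forms side by side before claiming that as the explanation.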